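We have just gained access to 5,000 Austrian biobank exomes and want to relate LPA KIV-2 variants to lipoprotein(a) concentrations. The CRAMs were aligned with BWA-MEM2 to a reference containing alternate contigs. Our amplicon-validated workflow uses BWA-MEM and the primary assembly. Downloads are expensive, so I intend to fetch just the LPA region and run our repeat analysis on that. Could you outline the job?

Budget for complete files, or compute where they are stored. The biobank's aligner and reference differ from yours, so reads may be divided differently between KIV-2 and similar sequence. A regional download locks in that division. Realignment cannot undo it, and your validated accuracy may not carry over.

1. Group each entire CRAM by read name, convert it to paired FASTQ, and remap genome-wide with your validated aligner, version, options, and reference. Evidence about individual pipeline changes is limited, so try a subset both ways. Use regional downloads only if the calls match.

2. Count LPA reads containing a motif spanning the T allele at KIV-3 exon 1 position 86. Counts above the mean plus two standard deviations of comparably sequenced noncarriers predict KIV-2B carriage, imperfectly, in Europeans.

3. Extract within strict repeat boundaries, retaining multimappers. For noncarriers, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction.

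4. Realign to one unit, call down to about 1%, and check a subset of each subtype against amplicons.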